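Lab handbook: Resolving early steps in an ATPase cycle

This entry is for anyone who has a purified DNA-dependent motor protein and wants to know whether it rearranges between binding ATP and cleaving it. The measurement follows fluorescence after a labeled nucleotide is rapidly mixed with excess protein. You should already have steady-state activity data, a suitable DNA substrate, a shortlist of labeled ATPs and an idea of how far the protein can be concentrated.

The first three steps matter most. A bright analog with a good Km can still yield a product that falls off and dims. When cleavage and release are fast, that drop coincides with the preceding rearrangement and can reduce, abolish or reverse its signal.

1. Measure how each labeled diphosphate binds enzyme-DNA. Fit kobs = kon[diphosphate] + koff and calculate Kd = koff/kon. Verify koff by displacement with unlabeled ADP, because intercepts are poorly determined.

2. Convert affinity to occupancy with [E]/([E] + Kd), using the enzyme concentration in the cell. At 12 µM enzyme, a Kd of 3 µM retains 80%, whereas 36 µM retains 25%. Rapid dissociation is harmless if rebinding keeps occupancy high.

3. Select the best-retained candidate whose triphosphate is hydrolyzed and binds several times faster than the next step, so that the phases separate. Saturate with DNA and use as much enzyme as practical, at least four to five times the nucleotide concentration, to favor binding.

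4. Run the diphosphate alone against enzyme-DNA under the same conditions. Reaching the same final fluorescence supports a common product complex.

5. Time cleavage by quench-flow and phosphate release with a biosensor. If both follow the slow optical phase, the limiting step could be either chemistry or something before it.

6. Separate these possibilities with ATPγS bearing the same fluorophore, first confirming that almost none is cleaved during recording. A surviving slow phase points to an earlier rearrangement. Confirm that its rate plateaus with increasing enzyme and that it remains with a single-isomer label, since binding or mixed isomers can also produce phases.

Fluorophores may sense different motions, so a phase seen with only one label does not prove masking. Report rates as belonging to that analog. If every product binds weakly, include release in the model and leave an unseen step undecided. Skip this selection rule when release is what you want to watch.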